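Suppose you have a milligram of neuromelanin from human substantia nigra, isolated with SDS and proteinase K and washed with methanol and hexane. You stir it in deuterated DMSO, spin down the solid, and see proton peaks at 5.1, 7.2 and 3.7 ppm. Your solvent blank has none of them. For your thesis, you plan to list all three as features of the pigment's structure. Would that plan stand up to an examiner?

Extract that same pellet twice more before you assign anything. Each time, give it 0.7 mL of fresh DMSO-d6 and 48 hours of very slow stirring, then centrifuge. Record all three extracts identically with an internal standard, and discount anything in a tissue-free blank carried through the procedure.

Why bother? Hardly any of your pigment dissolves, so a minor soluble compound can dominate the first spectrum, even after washing. Your solvent blank never touched the sample and cannot warn you.

In these preparations, dolichol at 5.1 ppm persists, while 7.2 ppm disappears after two or three extractions. The 3.7 ppm peak, when present, goes too. The evidence for washout is thin, so watch your own ratios.

Be careful what you tell the examiner. A departing compound is separable, but the one at 7.2 ppm could be either foreign or a small melanic oligomer. Nor does staying prove a covalent bond.

If everything fades together, turn to diffusion spectroscopy of the first extract. If peaks drop relative to 5.1 ppm, build your thesis table from the later extracts.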